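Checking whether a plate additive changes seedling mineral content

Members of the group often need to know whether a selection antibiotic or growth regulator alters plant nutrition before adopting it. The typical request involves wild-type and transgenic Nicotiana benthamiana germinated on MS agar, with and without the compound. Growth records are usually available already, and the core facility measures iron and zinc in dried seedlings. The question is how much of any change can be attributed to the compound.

1. **Leave the premix out of your baseline.** Bought MS may hold citrate, for example at 50 µM, which is no part of the standard formulation. This chelator can cut seedling iron, add to kanamycin's effect and cause genotypes to diverge in zinc. Your untreated control could already be receiving a treatment.

2. **Assemble MS salt by salt, so that you know its contents.** All figures are final mg/L. Combine NH₄NO₃ (1650), KNO₃ (1900), KH₂PO₄ (170) and MgSO₄·7H₂O (370). Dissolve CaCl₂·2H₂O (440) apart to avoid precipitation. Use 1000× stocks for H₃BO₃ (6.2), MnSO₄·H₂O (16.9), ZnSO₄·7H₂O (8.6), KI (0.83), Na₂MoO₄·2H₂O (0.25), CuSO₄·5H₂O (0.025) and CoCl₂·6H₂O (0.025). Take FeSO₄·7H₂O (27.8) with Na₂EDTA·2H₂O (37.3) from a 100× stock kept in darkness.

3. **Read every additive's formulation.** A citrate salt or buffer would undo the previous step.

4. **Make citrate its own factor.** Dose portions of one batch to 0, 50 and 100 µM, each with and without the compound. Use KOH to reach pH 5.7 throughout, because pH also affects metal availability. Autoclave with agar, adding heat-sensitive compounds after cooling.

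5. **Run any essential premix alongside.** Obtain its full composition, since a metals assay cannot disclose citrate. If it gives a different answer, see whether the same citrate dose in our medium does too.

6. **Grow every line in every condition and harvest at one age.** Differences can shift within days. Start with a minimum of three pools of some 200 seedlings at day 10, and preferably collect a later set.

7. **Compare ratios across citrate levels.** Work out treated/untreated and transgenic/wild-type values for each metal, then test each factor's interaction with citrate. Constant ratios suggest it is unimportant here.

8. **Record the medium's origin and citrate dose.** Label citrate-dependent effects as conditional and keep them, because the baseline alone might conceal a real defect.

These precautions rest on sparse Arabidopsis evidence, and the mechanism is unresolved. Step 7 shows whether they matter in your species.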